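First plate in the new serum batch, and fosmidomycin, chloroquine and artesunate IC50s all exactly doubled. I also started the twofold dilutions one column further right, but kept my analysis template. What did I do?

You most likely mislabelled the concentrations by one dilution step. An exact twofold change in three unrelated drugs points to the layout, since a serum effect would normally differ between them. Check the direction before correcting anything, though.

If your top concentration is on the right and you dilute leftwards, the shift explains everything. Each well held half what the template assumed, so every IC50 appeared to double. Correct the plate map and refit the raw readings.

If you dilute from left to right, each well held twice what the template assumed, and your IC50s should have halved. Correcting the map would then leave them fourfold above normal, so something else is involved. Check that the new and old values weren't swapped in the comparison, then look for a shared preparation error, such as a wrong intermediate dilution or a changed ratio of drug to culture volume.

Either way, see whether the shifted series ran into a control column, because drug in the wells used for 100% growth will distort every fit.

If the refit restores your usual values, keep the data and carry on. Otherwise, run fresh dilutions in the original layout with old and new serum side by side. Normal values in both point to a slip on the first plate, while a shift only in the new serum implicates the batch.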